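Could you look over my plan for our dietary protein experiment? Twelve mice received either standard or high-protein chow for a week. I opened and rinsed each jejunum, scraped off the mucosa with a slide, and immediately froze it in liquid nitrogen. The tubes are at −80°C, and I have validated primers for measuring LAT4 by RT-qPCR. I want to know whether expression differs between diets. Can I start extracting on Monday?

Yes, go ahead with those samples. Scraping becomes a concern when LAT4 protein is to be blotted, because proteolysis can destroy the band. That job needs washed villi released in cold EDTA. You are measuring RNA, for which promptly frozen scrapings are suitable.

Homogenize the tissue in guanidinium lysis reagent without letting it thaw first. Purify the RNA, treat it with DNase, check its integrity, and reverse-transcribe equal amounts. Include controls without reverse transcriptase, normalize to stable reference genes, and compare ΔCt values between diets, counting each mouse as one replicate.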